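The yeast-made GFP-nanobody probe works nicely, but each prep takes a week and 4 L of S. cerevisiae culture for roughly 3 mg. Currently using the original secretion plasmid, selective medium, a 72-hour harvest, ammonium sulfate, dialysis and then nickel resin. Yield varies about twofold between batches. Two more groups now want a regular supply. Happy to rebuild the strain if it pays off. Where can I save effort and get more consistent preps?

I'd move it to E. coli unless you specifically need yeast. Anti-GFP nanobodies usually give several to tens of milligrams per litre, so one prep could supply all three groups. Use a pelB leader and C-terminal His tag in BL21(DE3), grow in TB, induce at OD600 around 0.8 with 0.2 to 0.5 mM IPTG, and leave overnight at 20 to 25 °C. Release it by osmotic shock and purify on nickel, for about three days' work. If your probe is a nanobody fused to GFP, try cytoplasmic expression in SHuffle instead.

If you need yeast, rebuilding in Pichia should pay off. Integration removes plasmid loss and copy number variation, the likeliest causes of your twofold swings. Use a codon-optimised gene with the alpha-factor leader under AOX1, screen 12 to 24 clones, and bank the best. If the probe contains GFP, also try the Ost1 signal with and without the alpha-factor pro region, since Ost1 gets GFP into the ER before it folds. The best leader varies by protein, so compare all three for yield and clean cleavage. Induce in BMMY at pH 6 and 25 °C for 48 to 72 hours, adding 0.5 to 1% methanol daily. Tens of milligrams per litre is a reasonable hope. The GAP promoter avoids methanol feeding. Allow about a month.

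Meanwhile, drop the ammonium sulfate and dialysis, which cost time and add variable losses. Bring the clarified medium to pH 7.5 to 8 with 300 mM NaCl, let any precipitate form, filter, and load onto a stripping-resistant resin such as Ni Sepharose excel. Elute with 250 to 500 mM imidazole and desalt. Test 100 mL first and check the flow-through. If binding is poor, concentrate and exchange the buffer by tangential flow with a 3 to 5 kDa membrane.

For the current strain, start each batch from a frozen stock at a fixed OD, buffer to pH 6, and compare 48 with 72 hours, as you may save a day.

Whichever host you choose, compare binding with your present probe, then make large lots and freeze single-use aliquots at −80 °C. Give the other groups the strain and protocol too.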